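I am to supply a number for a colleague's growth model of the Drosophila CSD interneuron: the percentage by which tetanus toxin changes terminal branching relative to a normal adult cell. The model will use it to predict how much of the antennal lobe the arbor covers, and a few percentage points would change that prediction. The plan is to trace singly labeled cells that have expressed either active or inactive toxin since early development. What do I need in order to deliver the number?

The model wants a change from normal, and neither planned group is guaranteed to be normal. The inactive toxin can slightly alter this neuron's branching when expressed for that long. There is little evidence behind that and no known cause, but I am being asked for an exact size.

If A, I and R are the mean counts for active, inactive and reporter-only flies, then A − I = (A − R) − (I − R). Any control shift in the toxin's direction comes straight out of my estimate, and the coverage prediction inherits the error. I can't patch it with a correction, since neither the size nor the direction of the shift is established.

So I need R, from flies with the same driver and reporter, reared alongside the others. I'll score blind, keep terminal counts apart from dendritic ones, and put confidence intervals on all three differences.

I'll request one more cross and hand over 100 × (A − R)/R with its interval, with the inactive-toxin comparisons beside it.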